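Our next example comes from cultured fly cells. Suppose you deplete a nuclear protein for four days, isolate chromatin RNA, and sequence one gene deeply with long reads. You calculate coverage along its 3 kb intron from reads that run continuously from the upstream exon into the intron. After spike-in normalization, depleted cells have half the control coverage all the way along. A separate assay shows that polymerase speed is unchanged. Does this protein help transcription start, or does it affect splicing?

Begin by asking which molecules you counted. With short amplicons on bulk chromatin RNA, you cannot tell a growing transcript from an intron that has already been cut out. If those excised introns linger and decay slowly from their 5' ends, they can flatten the profile enough to conceal faster splicing.

But look at our reads. Every one crosses an intact boundary between the upstream exon and the intron. An excised intron has lost that boundary, so it contributes nothing, however much of it sits in the tube. We can read this coverage in the usual way.

At steady state, coverage is proportional to the initiation rate times the time each position spends in unspliced RNA. That time is the polymerase's remaining journey through the intron plus the delay before splicing. Shorten the delay and you lose proportionally most at the 3' end. Halve initiation and you lose half everywhere.

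So bin the coverage, divide depleted by control, and put replicate errors on the slope. Our level ratio supports a twofold fall in productive initiation.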